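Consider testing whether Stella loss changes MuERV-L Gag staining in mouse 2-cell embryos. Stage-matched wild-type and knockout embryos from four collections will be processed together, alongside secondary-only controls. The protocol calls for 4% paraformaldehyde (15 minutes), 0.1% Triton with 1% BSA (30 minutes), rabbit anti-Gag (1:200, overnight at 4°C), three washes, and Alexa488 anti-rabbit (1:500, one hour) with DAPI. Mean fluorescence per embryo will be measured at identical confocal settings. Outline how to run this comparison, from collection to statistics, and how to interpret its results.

Because Stella is maternally supplied, knockout embryos should come from knockout mothers, with the paternal genotype recorded and the strain background matched. Each of the four collections should include both genotypes, fixed at the same interval after fertilisation. Gag rises steeply during the 2-cell stage, so a delay of several hours could mimic reduced expression. Matching time since first cleavage, and taking normal-looking embryos at the mid-to-late 2-cell stage, keeps that risk small.

The stated fixation, permeabilisation and antibody steps suit this cytoplasmic antigen. Both genotypes should share solutions, zona treatment and mounting, then be imaged at comparable depth without saturated pixels. Each embryo is outlined independently of its Gag signal, excluding polar bodies, and its mean intensity is corrected using that collection's secondary-only controls.

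The primary antibody could bind other proteins, which secondary-only controls cannot reveal. However, Gag is very abundant in normal 2-cell embryos, and a background common to both genotypes would mainly shrink a fold difference. Creating a false difference would require an abundant cross-reacting protein that itself depends on Stella, which is much less likely. A few oocytes or early zygotes stained alongside, where Gag should be very low, would show how much signal is background.

For analysis, individual embryos should be plotted by collection, and log intensities compared in a model with genotype as the effect of interest, collection as a block and mother as a random effect where tracked. A paired comparison of the four collection means is a simpler alternative. The result is reported as a knockout-to-wild-type ratio with its confidence interval.

The comparison should work as planned. Consistently lower staining would indicate that Stella is needed for normal Gag accumulation, higher staining that it restrains it, and a narrow interval around one that it has little effect at this stage. Whether a difference arises through transcription would need an RNA measurement.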